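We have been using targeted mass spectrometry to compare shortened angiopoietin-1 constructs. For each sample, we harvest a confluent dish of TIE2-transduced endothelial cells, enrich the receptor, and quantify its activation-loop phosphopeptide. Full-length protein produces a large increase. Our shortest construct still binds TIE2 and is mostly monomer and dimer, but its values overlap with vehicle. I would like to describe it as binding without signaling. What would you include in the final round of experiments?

The most useful addition is an image-based ratio of phosphorylated to total TIE2 at cell-cell contacts. A construct that oligomerizes poorly may activate just a few patches there. However precise the spectrometer is, your digest has already blended those patches with all the other receptor in the dish. For a share f of baseline signal rising k-fold, the overall change is 1 + f(k − 1). A hypothetical fivefold rise in 5% of the signal becomes 1.2-fold, which preparation variability could easily cover.

Start with fully confluent coverslips, since the readout requires junctions. Stimulate for one hour over a dose series beginning near 300 ng/mL. Give other coverslips vehicle, full-length angiopoietin-1, or angiopoietin-2, which draws TIE2 to contacts while barely activating it. After fixation, label total TIE2, phospho-Tyr992 TIE2 and nuclei, and hold the microscope settings constant and below saturation.

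Next, working blind to treatment and without displaying the phospho signal, draw around contacts between randomly picked cells. Collect several hundred for each condition, and compute (phospho signal − its background) / (total signal − its background) for each. Do the whole experiment at least three times. Your sample size is the number of experiments, and the spread of the vehicle values indicates your detection limit.

A repeatable increase over vehicle means that the construct signals. If a parallel blot is nearly flat, call this weak agonism localized to junctions. Confirm that soluble TIE2 blocks the increase, and test for TIE2-dependent lumen widening in fibrin-embedded spheroids. Your proposed description is justified, for these conditions, only if the images are negative too and the controls perform properly.

Report the cell system, lot and doses. The approach rests on only a few ligands in umbilical vein cells overexpressing TIE2, with no agreed threshold. Low oligomerization would be a plausible explanation for weak activity, but these experiments would not prove it.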